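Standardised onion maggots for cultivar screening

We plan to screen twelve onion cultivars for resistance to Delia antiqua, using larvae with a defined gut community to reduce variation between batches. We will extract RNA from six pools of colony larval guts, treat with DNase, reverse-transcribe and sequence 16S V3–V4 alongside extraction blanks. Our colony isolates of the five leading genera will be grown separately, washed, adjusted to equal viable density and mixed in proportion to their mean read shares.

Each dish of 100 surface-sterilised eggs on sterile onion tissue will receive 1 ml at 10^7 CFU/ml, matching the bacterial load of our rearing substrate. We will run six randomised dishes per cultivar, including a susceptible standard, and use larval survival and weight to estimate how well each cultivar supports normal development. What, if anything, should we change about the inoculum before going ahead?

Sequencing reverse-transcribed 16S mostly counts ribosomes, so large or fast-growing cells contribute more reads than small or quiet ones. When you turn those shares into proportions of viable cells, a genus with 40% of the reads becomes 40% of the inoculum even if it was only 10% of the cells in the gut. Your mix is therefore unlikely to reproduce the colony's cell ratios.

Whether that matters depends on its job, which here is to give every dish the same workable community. Any fixed recipe will be the same, but will this one be workable? Larvae from sterilised eggs have no established flora, so whichever strain you oversupply gets a head start and may keep it. It could displace members that help the larvae feed, or become harmful itself at that abundance. You would then record poor survival and low weight and credit them to the onion. Because the susceptible standard gets the same mixture, it cannot show you what normal development would have been.

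I would therefore sequence 16S DNA from those six pools and take the proportions from that. Gene copy number and dead cells still distort it, but it is a safer starting point for something dispensed by cell count. Results with RNA and DNA differ among labs, so treat the harm as a risk to check. Before screening, rear larvae on the susceptible standard with either the DNA-based mix or a wash of colony substrate at the same bacterial load. If survival and weight are comparable, fix that recipe for all twelve cultivars.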